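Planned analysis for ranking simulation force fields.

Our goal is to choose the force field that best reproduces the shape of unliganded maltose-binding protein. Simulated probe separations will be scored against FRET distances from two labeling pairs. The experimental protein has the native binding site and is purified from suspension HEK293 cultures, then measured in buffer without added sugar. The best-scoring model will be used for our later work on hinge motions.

Scoring will wait until the reference is shown to open. Mammalian-expressed MBP can stay closed through purification, apparently retaining a host ligand, which would reward force fields that wrongly favor closure. Because evidence for this is limited, we will first test for a saturable maltose response of the predicted size. If it is absent, we will weaken the pocket with W340A and measure at zero and 10 mM maltose, about 97% saturation for a Kd of 280 µM. Once switching is confirmed, the sugar-free distances will be compared with simulations of that same mutant.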